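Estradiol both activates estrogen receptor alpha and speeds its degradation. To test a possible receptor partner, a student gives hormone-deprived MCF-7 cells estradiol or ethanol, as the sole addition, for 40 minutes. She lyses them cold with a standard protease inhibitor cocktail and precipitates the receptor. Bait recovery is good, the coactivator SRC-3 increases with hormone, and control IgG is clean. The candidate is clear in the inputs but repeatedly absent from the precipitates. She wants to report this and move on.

Question 1. When can protecting an unstable bait make a negative like this misleading?

Answer. The concern arises when cells are treated with a proteasome inhibitor such as MG-132. That treatment can strengthen the bait and positive-control bands while lessening another partner's binding. The evidence is limited, but a negative obtained solely that way deserves a parallel repeat with and without the drug.

Question 2. Does that concern apply to her samples?

Answer. It does not. Her living cells received only hormone or vehicle, and the brief exposure left ample receptor. The cocktail added at lysis protects proteins in the extract and cannot have changed events in the cells beforehand. She has no inhibitor pretreatment to remove and needs no extra arms to investigate one.

Question 3. How should she finish?

Answer. She should quantify as usual, dividing background-corrected SRC-3 signal by precipitated receptor to document the hormone response. She can then report that the candidate did not detectably co-precipitate at 40 minutes under her lysis conditions, and turn to her next protein.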